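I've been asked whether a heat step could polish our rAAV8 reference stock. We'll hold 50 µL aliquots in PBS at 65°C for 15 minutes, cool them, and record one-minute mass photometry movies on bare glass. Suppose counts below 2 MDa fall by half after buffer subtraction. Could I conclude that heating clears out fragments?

I'd be detecting particles at a surface, after a treatment that could change how they hold on to it. If particles make a background of their own there, it can shift with treatment, and a blank will never show it.

For rAAV8, broad low-mass counts accompany repeated binding and unbinding, probably because brief contacts register as small particles. Above roughly 60°C, capsids containing VP1/VP2 stick, and those counts subside. I could end up recommending a step that damages the stock because it looks cleaner.

So the drop wouldn't establish fragment removal. I'll keep negative masses and calculate unbinding/(binding + unbinding) in mirrored capsid windows, before and after heating. If the spreads on both sides of zero fall with that fraction, I'll suspect the artifact. Heat can also release real DNA, so any peak near 0.7–1 MDa gets a nuclease test. I'll check the unheated stock by sedimentation velocity at 230 and 260 nm. If nothing trails the capsids, its broad counts are background.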